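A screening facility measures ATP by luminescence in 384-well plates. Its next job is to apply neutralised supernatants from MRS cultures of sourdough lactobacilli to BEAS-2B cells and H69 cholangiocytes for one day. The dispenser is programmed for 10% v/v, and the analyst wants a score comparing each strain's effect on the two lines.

Model blank-corrected light, relative to untreated cells, as S = M × B, where M reflects broth and B reflects bacterial products. Then B = S/M, whose error balloons as M approaches zero, however well matched the control.

M depends on the line: about 3% MRS can halve BEAS-2B's MTT signal, against roughly 30% for H69. These are provisional guides, so measure M by luminescence, halving pH-matched broth from 4% to 0.0625%. Replace the programmed 10% with a dose where M stays around 0.9 or higher in both lines, and compare S/M there.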